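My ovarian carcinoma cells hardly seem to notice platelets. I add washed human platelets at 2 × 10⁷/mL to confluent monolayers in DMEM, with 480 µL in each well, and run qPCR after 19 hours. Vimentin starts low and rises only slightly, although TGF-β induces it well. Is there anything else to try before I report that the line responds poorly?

Your DMEM supplies about 1.8 mM calcium, which may trigger platelets before they reach the monolayer and so weaken induction. Add EGTA just ahead of them, starting at 2 mM, or 9.6 µL of 100 mM stock per well. Exceeding 3 mM can almost abolish the response. Since the supporting evidence is limited, compare 0, 1, 1.5, 2, 2.5 and 3.5 mM, each with buffer, platelets or 20 ng/mL TGF-β. Judge the line at the dose that maximizes platelet induction without altering baseline, attachment or the TGF-β response.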